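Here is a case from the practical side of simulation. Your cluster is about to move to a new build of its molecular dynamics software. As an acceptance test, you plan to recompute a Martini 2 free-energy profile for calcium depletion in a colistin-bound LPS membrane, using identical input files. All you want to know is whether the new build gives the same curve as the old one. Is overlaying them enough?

Yes, it is. Trouble comes when you use such curves to say what colistin does to calcium, because depleted Martini 2 patches freeze, and the peptide shifts the point at which they do. But notice that our inputs are identical and our question concerns the software. Any freezing is simply part of what the new build ought to reproduce. So run the same windows, analyze them the same way, give the curves a common zero, and estimate their uncertainty by block averaging. Accept the build for this calculation when the profiles agree within sampling error.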